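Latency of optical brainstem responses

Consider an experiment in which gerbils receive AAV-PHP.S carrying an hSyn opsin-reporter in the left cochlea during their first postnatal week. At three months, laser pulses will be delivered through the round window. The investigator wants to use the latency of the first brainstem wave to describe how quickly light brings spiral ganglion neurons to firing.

That interpretation depends on which cells contain the opsin. For one or more constructs of this type, neonatal injection labels most inner hair cells in the treated gerbil ear, despite the neuronal promoter. Histology restricted to the ganglion misses them.

Response size offers little help. Adult ears with and without labelled inner hair cells have similar thresholds and amplitudes, although those with them show a first wave about 0.7 ms later near threshold. This is not a correction to subtract, as the effect of an intact, mostly labelled row is unresolved.

Examine about three ears at the experimental dose and one from an untreated gerbil. Stain sections from all turns for the reporter, with calretinin identifying inner hair cells and parvalbumin identifying neurons. Count the inner hair cells in 30 µm stacks, then count those more than two standard deviations above mean non-neural background.

Assign the latency to direct neuronal excitation when neurons are labelled and the row is whole and negative. When the row is positive, report the latency of a mixed preparation and add a hair cell control.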